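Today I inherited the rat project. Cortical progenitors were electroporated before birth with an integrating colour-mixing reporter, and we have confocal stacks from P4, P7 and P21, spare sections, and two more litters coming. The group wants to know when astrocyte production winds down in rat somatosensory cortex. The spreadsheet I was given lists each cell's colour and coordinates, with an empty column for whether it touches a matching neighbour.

I could fill in that column and plot it against age, but what would it measure? Touching pairs are made by division and removed by separation. In mouse cortex both slow together, leaving roughly a fifth of labelled astrocytes paired even when division is nearly over. If rats behave similarly, I would conclude that production never winds down. The answer therefore has to come from EdU or Ki67, and arranging those is my priority.

I still need to assign sisters properly. I will start with colour combinations rarer than 2% and cells within 600 µm, then recalibrate that distance from the spread of our rarest colours, since rat clones may be wider.

Next I will measure our mean nuclear diameter, probably near 6 µm, and call sisters closer than that in three dimensions a doublet. Each rat gets one value, 100 × cells in doublets / labelled astrocytes scored. I need an age after division has ended, so I will add an older group if P21 is still cycling.

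The new litters can reveal separation. I will give EdU either 24 or 48 hours before fixation, at both P4 and P7, and measure distances between EdU-positive sisters. Wider gaps after the longer delay would indicate movement, and narrower gaps at P7 would indicate slowing.

The spare sections go to Ki67. A negative doublet is not cycling, although that will not tell me when it formed. I will also compare depths. If doublets span the cortex while EdU-positive pairs lie mainly in upper layers, they cannot all be newborn.

My report will give marker-positive fractions as proliferation and doublets as spatial arrangement. I should not assume the mouse percentage holds in rats. Its basis is narrow, it shifts with the distance cutoff, and stalling is inferred from fixed tissue. These checks will show whether the reasoning carries over.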